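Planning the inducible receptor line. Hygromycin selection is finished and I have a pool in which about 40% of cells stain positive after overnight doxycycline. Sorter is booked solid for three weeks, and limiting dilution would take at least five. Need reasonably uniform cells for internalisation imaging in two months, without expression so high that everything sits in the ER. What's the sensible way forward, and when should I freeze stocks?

Book the sorter now for three weeks' time and collect a moderately expressing pool. That leaves about five weeks for recovery and imaging setup, whereas cloning leaves little slack.

1. Freeze five or six vials of the uninduced pool this week, and test for mycoplasma.
2. Seed two or three backup 96-well plates at 0.5 cells per well.
3. While waiting, titrate doxycycline from 0.1 to 1,000 ng/ml, comparing surface and permeabilised staining. Choose the lowest dose giving clear membrane signal. If ER staining persists, try a shorter pulse followed by several hours without doxycycline.
4. Induce for the sort and stain live cells on ice against an extracellular epitope, if you have one, to select for surface receptor. Collect at least 100,000 from the middle of the positive population, excluding the brightest 10 to 20%.
5. Expand without doxycycline, using tetracycline-free serum and maintenance hygromycin. Freeze about ten vials within two or three passages, and test a thaw.
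6. Around week six, check uniformity and agonist-driven internalisation.

If the sorted pool turns patchy again, screen the backup clones and freeze the best two or three. If the slot falls through, magnetic enrichment is quick, though it gives less control over expression. Even the current pool is usable for single-cell imaging if you set an intensity window beforehand.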